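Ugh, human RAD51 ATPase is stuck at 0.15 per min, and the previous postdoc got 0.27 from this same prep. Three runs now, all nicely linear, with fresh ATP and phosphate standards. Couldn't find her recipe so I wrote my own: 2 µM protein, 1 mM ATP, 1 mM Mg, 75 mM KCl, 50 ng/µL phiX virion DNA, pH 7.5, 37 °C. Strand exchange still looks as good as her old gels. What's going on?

Most likely you have too much DNA, and the protein is fine, since strand exchange has held up. Your 50 ng/µL is about 150 µM nucleotides, or 75 per RAD51. On phage ssDNA, human RAD51's ATPase peaks near three per protomer and then falls. Try 6 µM (2 ng/µL) alongside 2, 12, 20, 60 and 150 µM. If the rate stays low, vary these side by side:

- Try 2, 5 and 10 mM Mg, since 1 mM ATP leaves little of yours free. Conditions that slow turnover can still support good strand exchange.
- Compare 0, 25 and 75 mM KCl, because salt affects DNA binding and turnover.
- Swap in poly(dT), which lacks phiX's secondary structure.

If nothing closes the gap, remeasure the protein concentration and ask how she calculated her rate, since Bradford and A280 can disagree substantially. Otherwise, 0.15 is still normal, so report it with your conditions and carry on.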